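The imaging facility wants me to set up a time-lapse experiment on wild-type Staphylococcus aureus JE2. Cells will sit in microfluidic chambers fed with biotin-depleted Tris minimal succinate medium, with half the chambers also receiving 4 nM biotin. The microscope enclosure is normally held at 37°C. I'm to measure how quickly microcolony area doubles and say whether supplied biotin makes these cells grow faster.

The enclosure setting is what catches my eye. In shaken cultures of this strain and medium, 4 nM biotin has no detectable effect on growth rate at 37°C, while at 30°C doubling takes about a third less time. I could collect excellent movies at a temperature where there is no difference to see.

Not every lab finds the same thing, and perfused chambers may behave differently from wells. I'll therefore start at 30°C and check the effect on our own chip.

To strip background biotin from the feed, I'll stir autoclaved medium with 0.01% (v/v) streptavidin agarose at 4°C for at least 18 hours, then pass it through a sterile 0.2 µm filter before adding supplements. One washed, dilute suspension will seed three separately fed chambers without biotin and three with 4 nM. Doubling takes hours, so I need long sessions. I'll fit ln(area) against time and divide ln 2 by the slope.

I'm booking the microscope for 30°C first, followed by a matching session at 37°C.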